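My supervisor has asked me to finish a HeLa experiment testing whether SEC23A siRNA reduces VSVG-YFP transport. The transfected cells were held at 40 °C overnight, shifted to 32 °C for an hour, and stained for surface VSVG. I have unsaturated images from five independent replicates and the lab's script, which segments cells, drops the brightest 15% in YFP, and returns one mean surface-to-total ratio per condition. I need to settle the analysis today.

The script drops the brightest cells, which is where a SEC23A defect should be clearest. SEC23B probably handles modest loads alone. I might expect inhibition of roughly 10% in low-to-medium expressers and 30% in high expressers, although the evidence for those sizes is thin. Removing the filter is only half the fix, because the many modest expressers would still dominate one mean.

I will keep all healthy, YFP-positive cells, even those without surface staining, and divide surface by total signal after subtracting backgrounds. Before comparing conditions, I will set boundaries at each replicate's 40th and 80th control YFP percentiles and apply them to both siRNAs. I want at least 50 to 100 cells per class, condition and replicate.

For each class, I will report R = median knockdown transport / median control transport. My main test will be log R(high) against zero across replicates, while log R(high) − log R(low) will test load dependence. Finally, I will plot transport against YFP to see whether the curves diverge, and check that moving the upper boundary leaves the conclusion intact.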